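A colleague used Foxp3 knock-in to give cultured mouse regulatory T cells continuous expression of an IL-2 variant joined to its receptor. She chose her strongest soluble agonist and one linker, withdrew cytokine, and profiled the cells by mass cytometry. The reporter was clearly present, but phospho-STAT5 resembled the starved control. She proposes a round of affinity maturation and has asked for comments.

Try weaker ligands first. When permanently attached, a strong agonist can signal poorly where an attenuated one sustains the cell, so tighter binding may not help. The evidence covers few variants, making a direct screen necessary.

Build an affinity series on several linkers, since the best linker depends on the ligand. Compare phospho-STAT5 with starved and fed cells at first expression and around day three. Then select on the ratio of reporter-positive fractions at withdrawal days five and one, backed by Bcl-2 and dye dilution.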